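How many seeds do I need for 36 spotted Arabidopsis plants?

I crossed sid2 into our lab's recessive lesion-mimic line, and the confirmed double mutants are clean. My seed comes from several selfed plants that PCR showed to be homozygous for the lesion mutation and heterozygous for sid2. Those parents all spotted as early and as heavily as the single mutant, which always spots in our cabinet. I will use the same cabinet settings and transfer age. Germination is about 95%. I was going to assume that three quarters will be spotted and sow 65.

Your assumption is sound, and 65 seeds are enough.

The usual ratio fails when a single copy of the suppressor prevents lesions. This happens with sid2 in the atips1 background, where a selfed heterozygote gives only about one lesioned plant in four. The way to find out is to examine known heterozygotes under inducing conditions, and you already have. Your genotyped parents spotted just like the single mutant, so sid2 is recessive for this trait in your line and cabinet.

You can therefore do the ordinary calculation.

1. Work out the spotted fraction from p = a/4 + b/2 + c/4, where a, b and c are the spotting frequencies with zero, one and two sid2 alleles. Yours are 1, 1 and 0, which gives 0.75.
2. Allow for chance in segregation. Although 48 plants give 36 spotted ones on average, that number would often leave you short. For about 97.5% confidence, find N such that Np − 2√(Np(1−p)) is at least 36. At N = 57, the expected count is 42.75 and the margin is about 6.5, leaving just over 36.
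3. Allow for germination by dividing 57 by 0.95. That comes to 60 seeds, so you have five to spare.
4. Include a few single mutants as routine controls, keeping light, day length and transfer age the same for all plants.
5. Score the family when the controls have spotted, and check that the counts are compatible with three spotted plants per clean one.

About two thirds of the spotted plants will be sid2 heterozygotes, which matters only if your assay requires two functional copies. The clean quarter should be double mutants, and the usual confirmatory PCR will do for any you keep as stocks. There is no reason to enlarge the sowing or run a separate pilot.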